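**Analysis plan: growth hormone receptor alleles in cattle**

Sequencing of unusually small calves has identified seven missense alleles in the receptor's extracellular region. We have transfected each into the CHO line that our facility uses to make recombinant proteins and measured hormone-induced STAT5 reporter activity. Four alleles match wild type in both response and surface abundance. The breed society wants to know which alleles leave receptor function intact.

**Hosts.** No allele will be cleared on CHO data. Production cells may fold a marginal receptor well enough for it to reach the surface and signal, although it fails elsewhere. We will therefore repeat the panel in liver-derived cells, representing a major target tissue, and in bovine fibroblasts.

**Controls.** Both hosts will receive wild type, empty vector, benign alleles, a binding mutant and, if obtainable, a mild folding mutant. Any host that passes the folding mutant will be disqualified from clearing alleles.

**Measurement.** We will use subsaturating DNA, serum starvation and unstimulated wells, and stain for surface receptor. Transfection-corrected activity will be (allele − empty vector)/(wild type − empty vector), with cutoffs from each host's benign and defective controls.

**Decision.** An allele is intact only if it passes in liver cells and fibroblasts, and damaging if it fails in both. Anything else will be reported as unresolved.

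**Limitation.** Masking has little direct evidence behind it, and its extension to CHO is a precaution. A parallel CHO run with matched constructs, readout and timing will check it.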